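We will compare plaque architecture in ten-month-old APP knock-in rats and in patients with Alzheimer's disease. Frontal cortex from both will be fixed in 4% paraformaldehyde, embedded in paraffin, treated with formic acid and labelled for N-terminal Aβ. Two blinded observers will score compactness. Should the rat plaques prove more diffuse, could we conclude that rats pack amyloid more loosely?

Reviewer's comment: Not from this design. It applies one preparation to materials with very different histories, and equal treatment need not preserve them equally. A deposit built in months may be held too weakly by fixation to survive a step that a much older one tolerates. Your rats could therefore look more diffuse than the patients even if their plaques were just as compact in life.

This is only a suspicion for rats. In APP knock-in mice, however, paraformaldehyde with formic acid does bias plaques toward diffuseness, while Bouin's fluid gives solid ones, for reasons still unproven. Please add a few saline-perfused rats, with one hemisphere immersed in Bouin's for a day and the other in paraformaldehyde. Stain and image the pairs identically. If the edges differ, use Bouin's for morphology, and attribute nothing that changes with fixative to species.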